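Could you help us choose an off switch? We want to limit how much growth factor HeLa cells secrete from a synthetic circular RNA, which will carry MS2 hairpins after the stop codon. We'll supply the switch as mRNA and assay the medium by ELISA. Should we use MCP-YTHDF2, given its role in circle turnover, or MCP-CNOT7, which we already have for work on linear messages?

The case for your first option rests on what the protein normally does. Once a protein is artificially anchored to a target, its usual job says little about its strength, probably because much depends on what else it attracts.

Here YTHDF2 looks made for the task, and CNOT7 looks useless without a poly(A) tail to shorten. Following that impression could leave you with a leaky switch and most of the growth factor still being made.

I would take CNOT7. When tethered, it can lower luciferase from synthetic circles by more than 90%, as can DCP1A, whereas YTHDF2 manages roughly 40% on plasmid-derived ones. That comparison is loose, but it is a better guide than enzymology, since CNOT7 represses even with its active site disabled.

Your payload is untested, so start at six parts effector mRNA to one part target and one part hairpin-free reference circle. Compare the 48-hour ELISA with Flag-MCP wells, and check that a target without hairpins is spared. Keep DCP1A as your reserve, and don't expect complete shutoff.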